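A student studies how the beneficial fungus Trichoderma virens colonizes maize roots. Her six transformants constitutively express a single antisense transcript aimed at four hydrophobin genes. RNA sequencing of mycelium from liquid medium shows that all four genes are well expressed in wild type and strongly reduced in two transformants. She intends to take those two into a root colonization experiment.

**Does her sequencing justify that choice?**

No. Silencing can depend on growth conditions, so targets may escape or surpass wild type in roots.

**What should she do before choosing?**

She should sequence roots colonized by every candidate, wild type and an empty-vector control, early and late, in biological triplicate. Excluding construct regions and normalizing among fungal reads, she should divide each gene's expression by stage-matched wild type and keep lines low for all four.

**Is escape certain?**

No. Evidence is limited to a few pathogens, and her root data provide the check.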